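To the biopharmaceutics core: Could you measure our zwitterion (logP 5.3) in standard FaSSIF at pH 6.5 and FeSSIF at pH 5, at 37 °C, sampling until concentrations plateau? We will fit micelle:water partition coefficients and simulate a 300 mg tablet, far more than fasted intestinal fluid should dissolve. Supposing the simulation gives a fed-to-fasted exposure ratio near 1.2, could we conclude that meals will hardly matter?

Reply: Incomplete equilibration is the usual concern with such a compound, but sampling to a plateau covers that. I would look instead at the step where a number measured in a simplified fluid becomes a constant describing the real one. A partition coefficient belongs to both the solute and the phase that takes it up. If the model has no term for that phase's composition, it silently assumes that the laboratory recipe holds everywhere.

Your micelles would contain only bile salt and phospholipid, whereas intestinal micelles also carry fatty acids. Since solubility limits your fasted absorption, any excess capacity in the laboratory micelles becomes excess fasted exposure, shrinking the ratio. A value of 1.2 could therefore conceal a substantial food effect.

That is a real possibility for a lipophilic zwitterion. Oleic acid can roughly halve fasted solubility, and with cholesterol it can lower fed solubility near pH 5 yet raise it at pH 6–7. Altered micelle charge may explain this, but the evidence covers only one compound, so we should establish the direction for yours.

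Please extend the request to matched media with and without oleic acid and cholesterol, using 0.53 and 0.027 mg/mL respectively for fasted medium, and 6.5 and 0.72 mg/mL for fed. We will measure fasted media at pH 6.5 and fed media at pH 5, 6.5 and 7. Fit the standard and supplemented pairs separately, and simulate both prandial states with each. Favour the supplemented set provisionally, and report both ratios until you have fasted clinical exposure to check against.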